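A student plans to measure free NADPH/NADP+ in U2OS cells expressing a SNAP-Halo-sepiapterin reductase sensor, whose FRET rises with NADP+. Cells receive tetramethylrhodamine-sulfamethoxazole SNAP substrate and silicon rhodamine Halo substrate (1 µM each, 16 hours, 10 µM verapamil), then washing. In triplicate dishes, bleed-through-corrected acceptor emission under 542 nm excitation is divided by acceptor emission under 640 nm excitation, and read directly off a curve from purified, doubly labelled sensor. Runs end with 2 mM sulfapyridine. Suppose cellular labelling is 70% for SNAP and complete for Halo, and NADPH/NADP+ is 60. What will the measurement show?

Acceptor emission under 542 nm excitation, once corrected, comes only from sensors carrying both dyes. Emission under 640 nm excitation comes from every sensor carrying silicon rhodamine. Their ratio therefore depends on donor labelling as well as on sensor closure.

Could the molecules lacking a donor matter? Here they make up 30% of the denominator and contribute nothing to the numerator, so the ratio will be about 70% of the calibration value for the same redox state. Bleed-through correction cannot restore that signal, and all three dishes will share the error.

Because low FRET means less NADP+, the measurement will overestimate NADPH/NADP+, giving a value well above 60. The exact figure depends on the curve, and the reading could even fall below its open-sensor limit.

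The sulfapyridine step provides a remedy. It opens the sensor, and this endpoint carries the same 0.7 factor. Provided the residual FRET is measurable, the student should divide each reading by its sulfapyridine value and normalise the calibration likewise, which should recover about 60.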